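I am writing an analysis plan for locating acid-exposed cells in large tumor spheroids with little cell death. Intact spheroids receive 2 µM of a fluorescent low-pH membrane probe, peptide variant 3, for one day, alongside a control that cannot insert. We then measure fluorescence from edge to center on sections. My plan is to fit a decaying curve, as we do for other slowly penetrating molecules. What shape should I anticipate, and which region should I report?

Anticipate three zones: a moderately bright edge, a minimum roughly 50-100 µm down, and a far brighter center. A decay fit would hide that central rise. Your probe, pHLIP, seems to remain wherever acid drives it into membranes, so a day of accumulation overcomes slow entry. Use equatorial sections, remove background, and average every 20 µm. Report the interior where probe signal climbs without the control, and treat their shared edge signal as nonspecific. Locate the boundaries yourself, because this expectation derives from one colorectal line.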